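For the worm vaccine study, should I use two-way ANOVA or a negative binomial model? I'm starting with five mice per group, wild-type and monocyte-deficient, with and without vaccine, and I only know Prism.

Use two-way ANOVA in Prism on log-transformed worm counts. With five mice per group, a negative binomial model estimates dispersion poorly and can give overconfident P values.

- Transform with Y=log(Y+1), using a Grouped table with genotypes as rows, treatments as columns and mice as replicate subcolumns.
- Fit the full model and make the interaction your primary test, provided all four groups survive largely intact. On the log scale, it asks whether the vaccine's fold reduction differs between genotypes. Significance in one genotype but not the other does not show that.
- Compare vaccine with control within each genotype using Šídák's correction, and report back-transformed differences with confidence intervals as approximate fold reductions.
- Check the residual and QQ plots, and graph every mouse.

A negative binomial model becomes the better choice if many vaccinated mice have zero or very few worms, because the added 1 then drives the result and variances become unequal. In that case, ask a statistician to fit genotype, vaccine and their interaction with glm.nb in R.

Five per group will reveal only a large loss of protection, so a nonsignificant interaction won't show that monocytes are dispensable. Plan a repeat now and analyse both runs with experiment as a third factor, which Prism's three-way ANOVA can handle.

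If your worm is H. polygyrus, pilot the challenge with humane endpoints, since unvaccinated CCR2-deficient mice can die with gut bleeding around days 7 to 9. If that group is lost, report survival and compare the two vaccinated groups, with wild-type controls confirming infection.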